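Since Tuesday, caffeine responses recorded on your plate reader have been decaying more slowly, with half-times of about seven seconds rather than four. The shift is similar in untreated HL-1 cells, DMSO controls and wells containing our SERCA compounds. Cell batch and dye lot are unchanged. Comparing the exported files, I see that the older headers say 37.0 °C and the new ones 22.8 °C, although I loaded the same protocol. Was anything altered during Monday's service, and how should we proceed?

The headers point to the plate heater being off since the service. Calcium removal is strongly temperature dependent, so a drop from 37.0 to 22.8 °C could readily explain the slower decay in every group. I can't confirm what was altered without the service report, but a reset temperature setting is likeliest, followed by a disconnected heater or sensor.

1. Load your protocol and check both the target and actual temperatures. Heating may be controlled separately from the protocol, so switch it on and set 37 °C explicitly.
2. Allow about 30 minutes, then check a plate of buffer with an independent probe. If the reader won't warm up or the readings disagree, the engineer should recheck it. Use another heated reader meanwhile.
3. Run a few untreated and DMSO wells with the plate equilibrated and the caffeine prewarmed. Half-times near four seconds mean you can resume. If they stay slow at a verified 37 °C, check dispense speed, height and volume next.

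Please keep the runs since Tuesday separate from earlier data. Comparisons within each plate may still be informative, but repeat the important ones rather than applying a correction, because compound effects can vary with temperature. Other users should also check their headers from Monday onward.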